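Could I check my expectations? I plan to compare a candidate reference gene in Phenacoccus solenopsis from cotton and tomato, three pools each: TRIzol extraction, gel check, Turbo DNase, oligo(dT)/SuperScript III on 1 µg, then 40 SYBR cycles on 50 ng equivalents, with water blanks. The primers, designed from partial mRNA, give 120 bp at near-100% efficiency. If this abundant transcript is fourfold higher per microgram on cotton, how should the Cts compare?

The step from abundance to Ct assumes that the signal comes from cDNA and that both sets of extracts reverse-transcribe equally well. Mealybug mRNA is polyadenylated, so oligo(dT) suits it, but two things deserve a look.

One is surviving genomic DNA. Primers designed from partial mRNA may sit within one exon, and water blanks would not reveal this. However, shrinking a fourfold difference even to threefold would require DNA to contribute half as much template as the tomato cDNA, in both groups. After TRIzol and Turbo DNase, with an abundant transcript, its share is probably well below 1%. A no-RT reaction at least seven cycles later would confirm that.

The other is that mealybugs carry wax, honeydew and traces of their host, which could inhibit the enzymes unequally. Losing one cycle would require halving the cDNA yield on one host. Wax partitions into the organic phase, and these sap feeders contain little plant tissue, so that is unlikely with clean RNA.

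Expect the cotton Cts to be about two cycles lower than the tomato Cts, for example 17 versus 19, with negative or very late blanks. That difference would make this gene unsuitable as a reference across the two hosts.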